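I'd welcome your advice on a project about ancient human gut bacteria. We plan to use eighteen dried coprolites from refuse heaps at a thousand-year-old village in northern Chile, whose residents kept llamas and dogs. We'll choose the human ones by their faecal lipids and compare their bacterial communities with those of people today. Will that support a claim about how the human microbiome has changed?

Confirm the producers first, or you could mistake a difference between hosts for change over time. At prehistoric British settlements, coprolites with human lipid signatures can hold abundant dog DNA. That may not extend to Chile, but your village's dogs make it worth checking. Shotgun sequence every selected specimen's interior, however human it looks, with adjoining sediment and a blank. Compare dog and human read counts and look for ancient damage. If damaged dog reads clearly outweigh human reads and controls, report both results, treat that specimen as possibly canine and withhold it from the human microbiome set.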